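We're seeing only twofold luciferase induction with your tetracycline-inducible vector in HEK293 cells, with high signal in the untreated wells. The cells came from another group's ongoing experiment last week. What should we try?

Your untreated cells are probably already partly induced, either by doxycycline carried over from that experiment or by tetracycline in the serum. Ask the other group what the cells received and whether they carry luciferase or a Tet regulator.

Wash three times, replate in medium with tetracycline-free serum, and passage twice before retesting with 0, 10, 100 and 1,000 ng/ml doxycycline for 24 hours. Falling background points to carryover or serum. Include untransfected cells, since signal there suggests an existing reporter.

If background stays high in transient transfections, use five to ten times less reporter plasmid, because high copy numbers increase leakiness. Leave empty wells between conditions to limit light bleed.

If that fails, or their history is unclear, thaw fresh HEK293 cells.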